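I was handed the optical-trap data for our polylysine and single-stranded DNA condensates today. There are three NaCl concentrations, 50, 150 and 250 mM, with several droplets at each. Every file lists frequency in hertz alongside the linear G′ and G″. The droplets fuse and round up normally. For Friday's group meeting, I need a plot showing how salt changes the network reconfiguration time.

My first thought is to plot inverse crossover frequencies, but salt might also change the balance between fast conformational motion and slow network motion. Wherever the fast-to-slow viscosity ratio, η₀/η₁, exceeds about 0.25, the crossover time slides toward the fast mode. I could mistake a switch of modes for a tenfold salt effect.

So I need the slow time itself. I'll convert to ω = 2πf and fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] together with G″ = Σ ηᵢω/[1 + (ωτᵢ)²], using four shared, nonnegative parameters and τ₀ < τ₁. Log residuals will stop the largest moduli from dominating, and I'll try several starting points. An information criterion and the residuals will tell me whether one mode, or τ₀ = 0, is enough.

Friday's plot will show τ₁ with intervals bootstrapped over droplets, and I'll tabulate τ₀ and η₀/η₁ underneath. Any condition with 1/τ₁ below the measured range needs slower oscillations. I expect salt to shorten τ₁ in this electrostatic system, but I won't order conditions that the uncertainty cannot separate.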